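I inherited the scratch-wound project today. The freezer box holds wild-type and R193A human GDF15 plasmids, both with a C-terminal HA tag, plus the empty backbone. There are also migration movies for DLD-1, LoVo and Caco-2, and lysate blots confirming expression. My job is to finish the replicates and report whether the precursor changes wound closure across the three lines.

The conclusion depends on R193A remaining uncut in all three hosts, and I can't assume that. Destroying one site leaves other places for a line's proteases to cut. Caco-2 in particular still makes mature-sized protein from this mutant. The evidence is only immunoblots of one mutant in one line, so it doesn't tell me the enzyme or what my other cultures will do.

I'll start by marking every pair of arginines separated by two residues, right through the mature domain. Folding may bury some. The motif at 209–212 is a proposed backup, still untested.

Next I'll size the possible fragments at 0.11 kDa per residue plus tag and glycans, noting which keep HA. Cleavage at that second motif would trim just 16 residues from the mature chain, under 2 kDa, which I could easily miss.

The decisive experiment is backbone, wild type and mutant in each line, with SW480 added because the mutation works there. HA will separate our protein from endogenous GDF15. I need conditioned medium, since the existing lysate blots would show almost pure precursor whether or not the mutation worked. I'll reduce the samples to separate the dimers, then look near 35–40 kDa for precursor and 12–15 kDa for mature protein.

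For each construct, I'll calculate mature/(mature + precursor). Baseline processing varies, so each mutant gets compared with wild type in the same line. Precursor stuck in the matrix could push these values up.

Wherever the small band persists, I'll test a convertase inhibitor and a metalloproteinase inhibitor in separate wells. Wild-type processing in SW480 responds to convertase inhibition, but other hosts may differ. To locate the cut, I'll either identify the fragment's N-terminus or mutate the second motif too and confirm secretion.

Only movies from lines with negligible mature protein can support a precursor-only claim. The rest will need a different construct or host.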